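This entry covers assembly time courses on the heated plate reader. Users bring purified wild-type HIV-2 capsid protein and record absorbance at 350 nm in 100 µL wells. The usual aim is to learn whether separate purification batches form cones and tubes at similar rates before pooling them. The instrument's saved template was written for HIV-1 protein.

A turbidity trace reports assembly only when the buffer permits it, and for HIV-2 that depends on the anion. NaCl can leave good batches looking inactive, even at 3 M with IP6.

1. Test each batch in 1 M potassium glutamate with 1 mM IP6, because competent protein should cloud this mixture within minutes.
2. Buffer with 50 mM potassium HEPES at pH 7.0 to obtain cones and tubes. The lower pH used for HIV-1 cones speeds the signal but produces largely spheres.
3. Dispense protein last, to 200 µM, and read immediately at 37 °C, since scattering can begin in seconds. Record for at least an hour and subtract a protein-free blank.
4. If the curves rise too quickly to compare, slow every well by using about 0.7 M glutamate.
5. Examine endpoint samples by electron microscopy, because aggregates also raise absorbance.
6. Include NaCl wells on your first plate. Findings vary among laboratories, so establish that your construct follows this pattern.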